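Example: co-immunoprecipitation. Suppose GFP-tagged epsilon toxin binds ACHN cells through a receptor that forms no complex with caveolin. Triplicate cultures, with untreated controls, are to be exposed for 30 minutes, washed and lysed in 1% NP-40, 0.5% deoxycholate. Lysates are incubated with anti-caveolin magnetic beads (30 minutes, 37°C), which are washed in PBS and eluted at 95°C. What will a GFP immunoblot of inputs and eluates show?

Toxin bound to its receptor stays with the cells during washing, so it will enter the lysate. To reach the eluate, it must then be held on the beads, and its receptor provides no link to caveolin.

Could it ride along in a membrane fragment that also contains caveolin? That would require rafts to survive lysis and capture. They resist extraction best in cold, nonionic detergent alone, whereas this buffer includes deoxycholate and the incubation runs for 30 minutes at 37°C. Both favour dissolving the lipid that would hold unrelated proteins together. Direct sticking to the beads should also be slight, because free toxin has been washed away and capture takes place in detergent. The PBS washes may leave a trace, visible on a long exposure.

The blot should therefore show GFP-toxin in all three treated inputs, at roughly 60 kDa and possibly also as larger SDS-resistant oligomers. Untreated inputs and eluates will lack these bands, and the treated eluates will show little or no GFP-toxin.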